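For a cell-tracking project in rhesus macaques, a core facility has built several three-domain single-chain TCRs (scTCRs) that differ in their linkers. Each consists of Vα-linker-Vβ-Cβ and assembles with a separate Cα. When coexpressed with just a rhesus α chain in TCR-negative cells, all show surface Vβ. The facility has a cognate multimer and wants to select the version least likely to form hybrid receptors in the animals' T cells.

Start from how the signal arises. An scTCR needs a partner to reach the surface efficiently, and hybrid formation depends on how much free α meets free scTCR. In an engineered T cell, β depletes the first and supplied Cα depletes the second. Omitting both lets nearly any α rescue expression and can inflate the signal severalfold. Selection must therefore rest on pairing under competition.

A hybrid may merely borrow the α chain's Cα, or it may use its Vα and risk a new specificity. To separate these, silence each scTCR with a CDR3α point mutation, verifying that with Cα it retains expression but loses multimer binding. Binding restored by intact parental α must then come from Vα replacement.

Run silenced and unsilenced versions in five mixtures.

1. Express scTCR alone for background.
2. Add Cα for intended assembly.
3. Add only α for uncontested pairing.
4. Add α and full-length β for contested pairing.
5. Add α and Cα, with and without β, for surviving intended binding.

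Include parental α and several unrelated rhesus α chains, since their strengths differ. Take a nonparental β from another Vβ family so that it neither rebuilds the original receptor nor confuses staining.

Measure the scTCR's Vβ and multimer. CD3 also counts ordinary αβ receptors, and Vβ counts correct assembly whenever Cα is supplied. Subtracting background and scaling gives the Vβ index (mixture 4 − mixture 1)/(mixture 2 − mixture 1). Prefer a low index, little restored binding and strong unsilenced binding in mixture 5. No validated cutoff exists, so compare differences with replicate scatter.

Support is limited to very few constructs with mouse constant domains. Confirm in primary macaque T cells, comparing silenced scTCR plus parental α against silenced scTCR plus Cα. Test titrated peptide and naturally processed antigen, since saturating peptide exaggerates function. If replacement persists, try a disulfide from Vα to the linker's C-terminal end before discarding the design, although Cα borrowing may remain.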